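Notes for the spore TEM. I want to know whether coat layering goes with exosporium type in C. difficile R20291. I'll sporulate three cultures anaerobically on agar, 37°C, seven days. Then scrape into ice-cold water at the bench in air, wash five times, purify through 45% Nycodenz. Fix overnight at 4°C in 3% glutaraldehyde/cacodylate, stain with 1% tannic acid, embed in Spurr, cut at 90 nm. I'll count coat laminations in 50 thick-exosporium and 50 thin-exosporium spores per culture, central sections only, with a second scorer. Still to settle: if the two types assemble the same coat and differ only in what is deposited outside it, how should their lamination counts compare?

Harvesting an anaerobe in air raises the possibility that the layers form during handling. However, coat and exosporium are assembled within the mother cell during the anaerobic incubation. Released spores are dormant and oxygen tolerant, and ice-cold water does not support further assembly. Air might oxidise some cysteine-rich surface proteins, but changing the answer would require it to create or remove whole laminations, or convert one exosporium type into the other. That is very unlikely, particularly as both types are processed together.

A thick, dense exosporium could also obscure the outermost lamination or limit staining. This would need to hide a layer consistently to create a false difference. The coat's regular banding is normally distinguishable from the exosporium, and central sections limit oblique blurring, so occasional ambiguous counts are more likely than systematic bias, provided the same boundary is used throughout.

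If both types assemble the same coat, their lamination counts should match, with similar means and overlapping distributions within each culture. The thick type should simply carry more material outside the last lamination. A consistent difference across all three cultures would argue against that model, while matching counts would support shared coat architecture without proving identical protein composition.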